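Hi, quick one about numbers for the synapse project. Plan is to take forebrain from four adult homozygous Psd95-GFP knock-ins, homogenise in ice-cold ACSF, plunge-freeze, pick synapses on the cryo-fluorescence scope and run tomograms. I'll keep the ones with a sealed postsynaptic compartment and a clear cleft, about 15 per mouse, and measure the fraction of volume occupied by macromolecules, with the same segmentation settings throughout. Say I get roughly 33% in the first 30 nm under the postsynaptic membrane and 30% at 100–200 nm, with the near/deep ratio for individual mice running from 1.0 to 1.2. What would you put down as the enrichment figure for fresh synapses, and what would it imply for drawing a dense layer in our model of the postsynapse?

Dividing 33% by 30% gives 1.1, or three percentage points of extra occupancy next to the membrane. The mice are your replicates, and with four ratios between 1.0 and 1.2, the data fit anything from no enrichment to a slight one. A layer twice as crowded as the interior would need about 60% occupancy, which is far from what you would be seeing.

Since every copy of Psd95 carries GFP, I did wonder whether the tag could have dismantled a layer that normal mice have. It would have to wreck the scaffold as a whole. But the knock-in is expressed from its own locus, and you find these synapses because the tagged protein clusters at them, opposite a clear cleft. The scaffold also draws on Psd93, SAP102, Shank and Homer, so even losing Psd95 would not be expected to abolish it. The tag is a very unlikely explanation for such a flat profile.

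Nor does a flat profile conflict with the dark band in conventional electron micrographs, which also reflects fixation, dehydration and affinity for heavy metals. Particular proteins can be concentrated in a zone without making it much more crowded overall.

I would put down about 1.1-fold enrichment, with a range of 1.0 to 1.2 across four mice. Draw the postsynapse as fairly evenly crowded at roughly 30%, with Psd95 and its partners positioned near the membrane, but without a distinct layer of much denser packing.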